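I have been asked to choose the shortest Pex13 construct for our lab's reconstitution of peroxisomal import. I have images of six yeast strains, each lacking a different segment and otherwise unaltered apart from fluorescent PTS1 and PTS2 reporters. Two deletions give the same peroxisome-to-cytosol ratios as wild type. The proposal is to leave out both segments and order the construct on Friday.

Before I cut anything, I need to know what those ratios can rule out. PTS2 cargo rides on Pex7, which gets reused. Cells with spare Pex7 and continuing synthesis could keep importing despite poor recycling, and our reconstitution will have no fresh supply.

I will therefore retest both deletions with Pex7 scarce. I can put a tetracycline-responsive riboswitch just before its start codon and aim for a tenfold drop, confirming by immunoblot that the strains have similar amounts. That target rests on thin evidence, so I will ease the repression if wild type stops importing. A Pex7 knockout will show me complete failure.

If a deletion now loses PTS2 import while keeping PTS1 import, that segment is needed when carrier is limiting, and it stays in.

I also need to see where Pex7 sits at native expression. I will clear lysates at 2,000g, pellet organelles at 20,000g, and compare pellet with total. Enrichment over wild type would suggest trapping, which is another reason to keep the segment. The order should wait for both checks.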